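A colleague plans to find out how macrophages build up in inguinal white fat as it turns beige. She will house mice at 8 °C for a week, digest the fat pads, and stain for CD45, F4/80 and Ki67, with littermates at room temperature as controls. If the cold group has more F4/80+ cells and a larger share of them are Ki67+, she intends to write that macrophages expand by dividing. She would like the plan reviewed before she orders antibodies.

Identify the cycling cells with more than F4/80 before calling them macrophages. The reason comes from interscapular brown fat in young adult male C57BL/6J mice. After four days at 6 °C, new macrophages accumulate there, yet most immune proliferation transcripts lie in dendritic cells, including a monocyte-derived subset that expresses Adgre1, the F4/80 gene. More macrophages and more Ki67 in one gate can therefore reflect different cells. That pattern isn't established for inguinal fat or for a week of cold, so she should check her own tissue.

Single-cell RNA sequencing is a workable way. She should separate dendritic clusters (Cd209a, or high Irf8 with Naaa) from macrophage clusters (Folr2 and Mrc1, or Trem2 and Gpnmb), then overlay Adgre1, Mki67 and Birc5 to see which clusters cycle.

If she stays with flow, she can try CD64+ MerTK+ CD209a− as a macrophage definition, adjusting it as needed, and compare its Ki67+ fraction with that of the whole F4/80+ gate in each sample. Much lower labelling in the subset means other cells inflate the pooled figure. I recommend adding identity markers before the order goes in.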